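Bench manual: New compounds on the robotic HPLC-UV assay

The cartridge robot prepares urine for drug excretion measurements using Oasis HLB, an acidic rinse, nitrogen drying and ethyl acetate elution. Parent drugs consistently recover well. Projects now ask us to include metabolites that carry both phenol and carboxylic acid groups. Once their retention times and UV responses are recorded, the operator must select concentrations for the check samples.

The usual approach is to keep the installed cartridge and assume modest losses, but this can overstate recovery about tenfold. With these solvents, HLB can lose certain phenolic acids almost completely, whatever the detector. Evidence covers few compounds, so test each metabolite.

1. **Load a second chemistry, such as Bond Elut Plexa, beside HLB.** Include all analytes, because polar neutrals may fare much worse after a switch.
2. **Program blanks and triplicate urine spikes before and after extraction on each.** After blank subtraction, 100 × before area / after area gives recovery independently of UV response.
3. **Collect the flow-through, rinse and an extra methanol elution.** These distinguish analyte that escaped early from analyte that stayed bound.
4. **Correct major losses with a different cartridge or eluent.** Stronger check samples cannot restore peaks in real specimens.
5. **Strengthen the rinse in five-point methanol increments.** Stop short of any analyte loss, so that cleanup does not cost sensitivity.
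6. **Choose concentrations last.** Use measured recovery, and verify response and low-level precision in dilute and concentrated urines, whose backgrounds differ.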